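The pores in a common culture insert are just 0.4 μm across. Grow cells on either side, and you may see no lipid pass between them, although transferring their unfiltered medium delivers it. Possibly the membrane stops large carriers. Notice the general problem: a failure to arrive can look exactly like a failure to respond.

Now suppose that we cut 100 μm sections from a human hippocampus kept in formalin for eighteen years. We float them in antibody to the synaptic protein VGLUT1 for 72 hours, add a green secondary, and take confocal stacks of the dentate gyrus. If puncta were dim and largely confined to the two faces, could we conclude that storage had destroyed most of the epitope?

Here too, something must cross an obstacle before we see anything, so poor delivery reads as a low result. The antibody corresponds to the lipid, the fixed tissue to the insert, and the buried synapses to the receiving cells. Antibody may diffuse too slowly, or be used up on the way. We could end up discarding a usable brain for damage that we never demonstrated.

You can leave an insert out, but here the obstacle is the specimen. What often works in long-fixed brain, without retrieval or clearing, is to supply the antibody again. Start new sections with 18–24 hours of ultraviolet light, so that autofluorescence hides less of the weak signal. At this thickness, give three 72-hour rounds of fresh primary at 1:200–1:250, shaking at 4 °C, and then two two-hour rounds of fresh secondary. Compare them with adjacent sections given one primary round. If the middle fills with puncta absent from no-primary controls, the epitope was there all along.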